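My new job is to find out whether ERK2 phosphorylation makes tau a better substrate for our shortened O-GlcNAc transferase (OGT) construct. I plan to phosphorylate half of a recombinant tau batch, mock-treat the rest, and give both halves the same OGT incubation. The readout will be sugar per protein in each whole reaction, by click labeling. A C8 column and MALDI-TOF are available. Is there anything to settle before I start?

Would the order matter? It would if I needed sugar-rich product. C8 enriches glycosylated tau while it is unphosphorylated, but limited evidence shows no enrichment by MALDI-TOF after phosphorylation. For that job I would glycosylate, enrich, recycle the poor fractions and phosphorylate last.

But I am measuring whole reactions. The phosphates must already be present for OGT to respond to them, and selecting rich fractions would bias my comparison. I will phosphorylate first as planned, glycosylate both halves identically, and click-label equal amounts of unfractionated tau.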